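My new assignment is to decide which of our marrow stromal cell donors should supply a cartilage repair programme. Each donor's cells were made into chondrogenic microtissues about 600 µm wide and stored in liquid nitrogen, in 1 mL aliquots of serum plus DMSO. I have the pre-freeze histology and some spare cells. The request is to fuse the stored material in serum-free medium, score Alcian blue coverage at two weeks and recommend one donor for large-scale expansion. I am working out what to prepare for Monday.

What matters most is that the first wash removes DMSO while keeping protein high. Straight after thawing at 37 °C, each aliquot goes into 10 mL of warm, DMSO-free medium containing 90% serum. Next come five minutes in 50% serum and five minutes in 10% serum. Only then do I wash and resuspend in serum-free chondrogenic medium, keeping everything warm.

My ranking depends on this. Immediate dilution into serum-free medium can kill the cells on the outside of each microtissue, and fusion buries that layer at the contacts. I would get distinct beads divided by weakly stained seams, with less glycosaminoglycan overall, and I could not rely on remodelling to erase them. A good donor might be rejected for tolerating my thaw badly. The suspected cause is an abrupt fall in oncotic pressure, the osmotic pull of proteins, although extra washes also alter how DMSO leaves.

Could a viability threshold protect me? Assuming evenly spread cells, the dead fraction is 1 − (1 − t/R)³ for dead depth t and radius R. Losing 10 µm from a 300 µm radius leaves about 90% alive, so a batch could pass with every contact surface dead. Resazurin alone is also unreliable, since it can read low in thawed cells that are alive.

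I need to locate the deaths by confocal live/dead imaging, using ethanol-killed microtissues as a control. Because the supporting work is limited and in vitro, I will first split one donor's material into gradual washing, direct dilution and never-frozen groups of equal age. All will fuse at 2% oxygen, because 20% causes pale contacts too. After fourteen days I will examine the boundaries and quantify Alcian blue-positive area.

For the ranking itself, I will match culture age, favouring five days over ten, and replace any batch with dead rims where stock allows. Stromal constructs may stay slightly paler than fresh ones even after careful washing, so that alone will not disqualify a donor.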